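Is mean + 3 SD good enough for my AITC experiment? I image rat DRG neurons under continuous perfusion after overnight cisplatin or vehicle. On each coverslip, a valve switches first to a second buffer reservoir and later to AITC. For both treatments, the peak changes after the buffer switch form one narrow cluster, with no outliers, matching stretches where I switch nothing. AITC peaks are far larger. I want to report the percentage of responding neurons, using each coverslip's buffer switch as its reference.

Yes, use each coverslip's buffer mean plus three standard deviations, just as you propose. For every neuron, take the smoothed peak after each switch and subtract the baseline immediately before it, with equally long windows for buffer and AITC. Work out the cutoff from all the buffer values on that coverslip. Then divide the number of neurons whose AITC value exceeds it by the number analyzed.

This approach goes wrong when a drug leaves neurons so sensitive that delivering buffer activates some of them. The control then develops a tail of large responses, its standard deviation swells, and the cutoff starts rejecting true agonist responders. In that case you would cap the cutoff at a fixed noise boundary and count the buffer responders separately.

Your buffer switches, however, look the same as undisturbed recording, including after cisplatin. There are no real responses in them to push the cutoff up, and a cap would add nothing useful. Go ahead and compare the percentages, treating independent neuron preparations as your biological replicates.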